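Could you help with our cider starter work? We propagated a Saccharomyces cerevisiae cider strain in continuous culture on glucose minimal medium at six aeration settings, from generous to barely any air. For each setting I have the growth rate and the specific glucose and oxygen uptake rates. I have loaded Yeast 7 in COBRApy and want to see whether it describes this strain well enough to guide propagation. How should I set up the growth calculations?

Such data arise as cells short of oxygen turn to fermentation, gaining less energy per glucose. Yeast 7 partly escapes that penalty through a loop involving unsupported mitochondrial aspartate transport, so fixing both uptakes still inflates growth at high glucose-to-oxygen ratios.

Fix glucose (r_1714) and oxygen (r_1992) at your measured uptakes, entered as negatives, and also set r_1117's bounds to (0, 0) throughout. Maximize growth with and without that block. If your low-air predictions remain high, hold growth at its optimum, minimize total absolute flux, and trace surviving loops before adjusting ATP maintenance.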